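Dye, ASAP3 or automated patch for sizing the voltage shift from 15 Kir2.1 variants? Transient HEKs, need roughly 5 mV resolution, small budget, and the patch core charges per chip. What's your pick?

I'd use the dye, read by flow cytometry or imaging so you can gate on a red transfection marker. DiBAC4(3) at about 200 nM is cheap, and 5 mV is realistic for group averages over four or so transfections. Include wild type, empty vector and 100 µM barium, and calibrate with gramicidin in sodium/NMDG mixtures. Pilot wild type against a dead pore mutant to check the scatter.

ASAP3 is better for fast kinetics, but expression differences confound resting comparisons. Automated patch measures current well, but seal leak distorts resting potential.

A little Kir2.1 pulls cells close to the potassium equilibrium potential, so partial loss of function can look normal. Titrate the DNA down, and save your chips for current densities on the ambiguous variants.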